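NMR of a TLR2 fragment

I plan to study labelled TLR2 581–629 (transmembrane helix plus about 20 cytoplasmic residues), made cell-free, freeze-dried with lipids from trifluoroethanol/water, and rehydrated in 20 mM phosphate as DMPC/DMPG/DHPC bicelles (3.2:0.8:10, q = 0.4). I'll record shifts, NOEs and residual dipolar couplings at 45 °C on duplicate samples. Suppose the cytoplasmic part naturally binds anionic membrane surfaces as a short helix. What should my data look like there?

I picture the peptide leaving trifluoroethanol with more helix than it may naturally have. Could it keep that structure? Once it is dried and rehydrated, the solvent is essentially gone, and a short exposed helix folds and unfolds in microseconds or less. Over hours at 45 °C, the tail will reflect its present surroundings, so I don't expect any memory of the preparation.

It now sits anchored in a small, fluid bicelle whose long-chain lipid is 20% DMPG, with little salt to screen the attraction. Is there room to lie down? I estimate a lipid-rich patch roughly 4 nm across, while a helix of 10 to 14 residues is about 1.5 to 2 nm long. It might reach the rim, but the rim also offers a phosphocholine interface, and the lipids continually rearrange around the peptide. To change the answer, curvature would have to unfold or expel the helix. A modest change in tilt or depth is much more plausible.

I also notice that q = 0.4 bicelles tumble isotropically. That suits shifts and NOEs, but the dipolar couplings will need weak alignment, for example in a strained gel, as is usual for such samples.

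I would therefore expect a short, well-defined helix in the cytoplasmic part. It should show consecutive positive Cα secondary shifts of roughly 2 to 4 ppm, upfield Hα shifts, strong sequential amide NOEs, and Hα(i) contacts to the amides at i+3 and i+4. Its couplings should fit a helix, typically oscillating with a period near 3.6 residues, with an axis different from the transmembrane helix, although hinge motion may reduce them. The last few residues should look disordered, with sharp lines and small couplings. Helicity alone would not prove surface binding, so I would look for lipid NOEs to the hydrophobic face, especially the tryptophans, and stronger water contacts on the opposite side.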